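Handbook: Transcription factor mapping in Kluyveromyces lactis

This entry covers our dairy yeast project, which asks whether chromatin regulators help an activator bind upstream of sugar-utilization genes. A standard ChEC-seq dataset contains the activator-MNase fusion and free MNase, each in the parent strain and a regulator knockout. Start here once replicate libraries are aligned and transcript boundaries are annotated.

1. Blot both proteins and overlay depth-scaled control tracks. Knockouts can alter free MNase expression and cutting, so dividing by that control can manufacture binding differences. Continue below if either check differs between strains.

2. Verify that transcription end sites are accessible, lack the activator, and are not selectively altered by the knockout. Otherwise this reference is invalid. Do not assume it transfers between species.

3. Total each gene's signal over 500 bp upstream of its transcription start, respecting strand (U), and 500 bp centered on its end site (T). Use the same library, because both windows then share enzyme dose and digestion.

4. Scale to counts per million, average agreeing replicates, and drop very low T values, which destabilize ratios.

5. Compute E = log2(U/T), then E(knockout) − E(parent). Compare predefined gene sets, because individual calls remain unvalidated.

6. Show free-MNase E separately, since subtracting it reintroduces the control's changes. Require low, similar values, clearly beneath the parent's fusion. A control shift matching the fusion's rules out a binding claim.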